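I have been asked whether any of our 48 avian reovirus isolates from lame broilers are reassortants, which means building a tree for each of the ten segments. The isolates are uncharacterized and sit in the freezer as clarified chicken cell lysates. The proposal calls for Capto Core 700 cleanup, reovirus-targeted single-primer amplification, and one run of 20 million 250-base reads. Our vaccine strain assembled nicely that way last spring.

A missing segment could conceal a reassortment, so I need complete genomes. How many reads will actually be viral? The resin catches only molecules below about 700 kDa, so large chicken RNAs probably pass through, and the amplification copies them too. I should expect about 1–5% viral reads. The vaccine strain is no reassurance, because culture-adapted virus can do far better, possibly through higher titer.

Each isolate gets roughly 420,000 reads. With two-thirds passing filters and 2% viral, depth is 420,000 × 250 × 0.67 × 0.02 / 23,500, or about 60×. I want 200× to get around 30× on every segment.

So I will deplete host rRNA before reverse transcription. I will hybridize DNA probes to chicken 18S, 28S and mitochondrial RNAs, digest with RNase H, remove the probes with DNase I, and clean up with beads. That usually gives over 50% viral reads, and even a cautious 10% yields 300×.

These expectations rest on limited evidence, so I will map a pilot to host and virus. Before building trees, I will check every segment's coverage.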